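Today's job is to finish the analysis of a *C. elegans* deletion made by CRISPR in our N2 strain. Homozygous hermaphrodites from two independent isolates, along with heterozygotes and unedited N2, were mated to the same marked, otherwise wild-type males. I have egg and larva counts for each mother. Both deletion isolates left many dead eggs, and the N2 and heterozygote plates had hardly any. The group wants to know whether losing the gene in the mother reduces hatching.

Can I take N2 as my baseline? I would hesitate if the parental strain lost many embryos on its own, particularly if the heterozygotes did much better. The apparent effect would then depend on my choice of control, and I would have to stage timed embryos to tell the failures apart. But these N2 mothers left hardly any dead eggs, and the heterozygotes agree with them. The ordinary comparison will do.

I will use the paternal marker records to confirm successful mating, since self-progeny of homozygotes would lack a wild-type copy. For each mother, I will divide hatched eggs by eggs laid. Then I will fit a binomial model with maternal genotype as the predictor, allowing for variation between mothers, and report each isolate's deficit with a confidence interval.

If both isolates fall clearly below the controls, I will conclude that maternal loss of the gene reduces hatching. Their agreement also argues against an off-target edit. I see no reason to add a staging series or discard any class of embryo.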